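You might look at trimmed alpha-1-antitrypsin and declare that its fucose sugar does nothing for binding to elastase. In one variant, you would be wrong. The fucose helps, probably by steering the tips of the sugar chain, and you cut those off to tidy the spectrum. Keeping the piece you care about is not enough when it works through its surroundings.

Let us take that somewhere else.

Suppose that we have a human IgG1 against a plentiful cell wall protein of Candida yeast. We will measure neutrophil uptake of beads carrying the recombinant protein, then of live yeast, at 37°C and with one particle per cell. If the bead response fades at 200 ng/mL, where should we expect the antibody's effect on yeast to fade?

We are again predicting an intact structure from a pared-down one. The bead is our trimmed protein, and the wall contains everything we removed. If the wall holds antigen in a favourable arrangement, the effect should last to lower doses, and copying the bead range could miss the slope entirely. That is only a suspicion, since walls can also hide antigens.

We do know the direction for malaria sporozoites. Potent antibodies that fade below 100 ng/mL on beads bearing circumsporozoite protein can drive robust uptake of live parasites at 5 ng/mL, probably because native antigen is so closely packed. So centre those titrations on low ng/mL, and give the yeast the same test. Start at 200 ng/mL and make five fivefold dilutions. Include antibody-free wells, since neutrophils recognise yeast unaided, and move upwards if the antibody's effect is absent or still growing at the top.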